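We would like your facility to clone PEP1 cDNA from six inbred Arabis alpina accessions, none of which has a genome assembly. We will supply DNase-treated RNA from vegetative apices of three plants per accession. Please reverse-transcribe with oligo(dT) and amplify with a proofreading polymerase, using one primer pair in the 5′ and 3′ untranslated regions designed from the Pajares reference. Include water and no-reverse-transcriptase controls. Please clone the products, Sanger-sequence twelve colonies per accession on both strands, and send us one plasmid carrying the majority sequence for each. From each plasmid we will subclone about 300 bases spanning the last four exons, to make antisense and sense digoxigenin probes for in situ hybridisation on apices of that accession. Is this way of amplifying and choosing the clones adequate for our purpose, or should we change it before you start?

The plasmids only have to supply about 300 bases from the 3′ part of PEP1 for hybridisation, so I am judging the cloning against that need.

My first concern is that an apex may contain several PEP1 transcripts. The locus can carry a duplicated first exon, its structure varies among accessions, and alternative splicing is possible. One primer pair from Pajares could favour one form, and picking the majority of twelve colonies would discard rarer ones. That would matter if you were cataloguing isoforms or judging whether an allele is functional. But transcripts with different first exons should share the downstream exons, so a probe from either should detect both. A minor splice variant would probably also share enough of the probe to hybridise, and an oddly spliced majority clone would be evident from its sequence before you subcloned it.

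Next I wonder about primer mismatches, since there are no assemblies to check. A serious mismatch would give a weak or absent product, which we would see immediately. A milder one might favour one allele, but these accessions are inbred, and a probe of this length tolerates a few substitutions anyway. Each probe will also be used on the accession it came from, so divergence from Pajares does not weaken the match.

Could we clone the wrong thing? A related MADS-box cDNA should be recognisable on comparison with the reference, and your probe region leaves out the conserved MADS box, where cross-hybridisation is most likely. DNase treatment, the controls and the spliced structure of the insert cover genomic DNA and reagent contamination. Proofreading and a consensus from twelve colonies read on both strands make it very unlikely that we would send you a polymerase error. Vegetative apices should contain enough transcript in accessions that express the gene, and oligo(dT) priming suits a target near the 3′ end.

I am confident that the amplification and clone selection are adequate for these probes, and we can start as you have specified.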